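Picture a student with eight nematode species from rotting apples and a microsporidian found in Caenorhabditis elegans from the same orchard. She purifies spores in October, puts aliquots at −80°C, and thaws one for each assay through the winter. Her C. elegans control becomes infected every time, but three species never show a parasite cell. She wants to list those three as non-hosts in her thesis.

She has one experiment left. Storage at −80°C can erase a preparation's ability to infect a barely susceptible host. Her control cannot exclude this, because weakened spores may still infect an easy host. She should purify spores from live cultures and plate them that day, never frozen, on all three species and C. elegans at equal doses. Any species infected only now is weakly susceptible. For the rest, she writes "no infection detected under these conditions." Evidence for this storage effect is thin, but repeating the negatives is cheap.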